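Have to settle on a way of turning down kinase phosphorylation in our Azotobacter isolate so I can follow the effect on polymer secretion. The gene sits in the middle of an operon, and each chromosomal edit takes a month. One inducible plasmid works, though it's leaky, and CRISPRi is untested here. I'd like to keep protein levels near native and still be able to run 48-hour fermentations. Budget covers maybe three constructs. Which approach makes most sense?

I'd inactivate the kinase and leave its tail intact. Assuming this is a BY-type tyrosine kinase, tail Tyr-to-Phe changes can mislead: the hydroxyls may help hold the oligomer together, so removing them can mimic phosphorylation.

Make markerless edits at the native loci, which should preserve operon expression and need no inducer over 48 hours. Build the first two in parallel:

- Change the Walker A lysine to Ala.
- Delete the cognate phosphatase in frame to raise phosphorylation.
- Combine them, which should match the inactive kinase if the phosphatase acts by reversing its activity.

Quantify polymer against the parent, since the direction varies between organisms.

Azotobacter can carry many chromosome copies, so confirm full segregation, then check kinase abundance and phosphorylation by blot. Inactive kinase can be less abundant, and wild-type phosphorylation may be undetectable, so confirm inactivation by comparing the double and phosphatase mutants.

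If you need to lower phosphorylation mid-run, replace the double mutant with the phosphatase on your plasmid, using an empty vector control for leakiness. I'd skip CRISPRi because it lowers protein levels and would also repress downstream genes.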